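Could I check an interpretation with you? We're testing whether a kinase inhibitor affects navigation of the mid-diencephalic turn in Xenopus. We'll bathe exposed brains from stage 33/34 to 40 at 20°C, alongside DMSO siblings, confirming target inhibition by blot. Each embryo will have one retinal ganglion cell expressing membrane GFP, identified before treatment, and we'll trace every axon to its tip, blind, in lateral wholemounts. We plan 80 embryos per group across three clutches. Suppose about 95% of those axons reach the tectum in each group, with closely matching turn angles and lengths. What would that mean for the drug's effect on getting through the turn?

The first thing your interpretation depends on is where the axons are when the drug arrives. At stage 33/34, the leading retinal axons have crossed the chiasm and are entering the ventral optic tract, with the caudal turn generally coming around stage 35/36. Your treatment therefore starts before the decision. A labelled cell may well be a follower growing among unlabelled neighbours, but the pioneers also meet the turn in drug, so a route laid down before treatment is an unlikely explanation for success.

A brain blot mostly reports cells other than retinal ganglion cells, whose bodies sit in the opposite eye. That would trouble me if the growth cones were buried and harder to reach than the tissue you sampled. However, they travel just beneath the pial surface you have exposed, so inhibition in the bulk tissue makes local access very plausible.

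Single-cell labelling could flatter the result if stalled or dying axons dropped out of the count. You identify each cell beforehand and trace every axon to its tip, so failures stay in the denominator, and none can hide inside a normal-looking bundle. With 76 of 80 arriving in each group, the uncertainty on the difference is roughly eight percentage points either way, provided the clutches broadly agree. That leaves room for an occasional failure, but little for a substantial one.

Finally, stage 40 is an endpoint, and an axon could pause briefly at the turn and then catch up as others slow in the tectum. Matching lengths would not wholly exclude that. Such an axon has nevertheless got through, which is what you asked, and matching angles show that it ended up on the usual course.

I would read the result as you are inclined to, with good confidence: at this dose and degree of target inhibition, the drug has no substantial effect on the ability of retinal axons to negotiate the mid-diencephalic turn and reach the tectum by stage 40.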